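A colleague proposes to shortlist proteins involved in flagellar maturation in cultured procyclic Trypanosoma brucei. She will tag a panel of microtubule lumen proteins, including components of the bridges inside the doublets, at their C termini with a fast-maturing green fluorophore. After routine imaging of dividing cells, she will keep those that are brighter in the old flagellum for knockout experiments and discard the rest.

The weak step is discarding candidates on one fusion. Two related subunits of those bridges, the ponticuli, concentrate in old flagella when they carry N-terminal mNeonGreen, and C-terminal tagging disrupts that concentration. Her filter therefore risks rejecting the very proteins she wants. Unrelated members of the panel might be affected too.

She should first search TrypTag for images of both termini, then fill the gaps with N-terminal lines that preserve the native 3′ UTR, starting with the bridge components. Her fast fluorophore should be used throughout, because slow maturation can put early proteins on a list of late ones.

In cells with one nucleus and two kinetoplasts, she should divide the background-corrected signal per micrometre of the posterior, new flagellum by that of the old one, and plot this against new flagellum length. Either fusion could misreport timing, so conflicts go to antibody staining in untagged cells.

The shortlist should retain every candidate that favours the old flagellum with either tag until that conflict is resolved.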